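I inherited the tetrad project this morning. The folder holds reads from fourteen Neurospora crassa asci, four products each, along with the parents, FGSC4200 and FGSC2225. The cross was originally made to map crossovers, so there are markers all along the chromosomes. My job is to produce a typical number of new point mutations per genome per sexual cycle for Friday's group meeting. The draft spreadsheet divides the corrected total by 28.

I can't keep that denominator. FGSC2225 is Mauriceville, a natural rid mutant largely lacking repeat-induced point mutation (RIP). RIP precedes nuclear fusion, and a proficient mate doesn't rescue this strain, so I expect a handful of mutations from it against a hundred or more from its partner. Pooling would roughly halve my answer.

I'll assign mutations by flanking markers, check each genome for clustered C-to-T or G-to-A changes in repeats, and divide each corrected count by 14. If FGSC4200 proves proficient, its rate is my provisional figure. Mauriceville gets its own row.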